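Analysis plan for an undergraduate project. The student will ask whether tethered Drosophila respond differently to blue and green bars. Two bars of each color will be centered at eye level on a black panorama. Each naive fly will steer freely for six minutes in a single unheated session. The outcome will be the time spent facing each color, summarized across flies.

A hasty report would be wrong to discount these data because the bars sit at eye level. That placement matters after heat conditioning on black, where color memory is close to zero at eye level and best about 20° higher. These flies receive no training, and spontaneous discrimination appears similar across elevations. For each fly, we will divide blue time minus green time by their sum, then report the mean and its 95% confidence interval, treating flies as replicates. The bars will stay at eye level.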